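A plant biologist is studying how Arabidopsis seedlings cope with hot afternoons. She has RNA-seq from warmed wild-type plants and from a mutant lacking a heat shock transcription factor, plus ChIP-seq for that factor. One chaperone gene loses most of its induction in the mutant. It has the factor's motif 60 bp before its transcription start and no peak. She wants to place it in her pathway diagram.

**Does the absent peak make this gene indirect?**
No. ChIP overlooks about a third of one yeast factor's occupied sites, often near transcription starts. Plant rates are uncertain, so she should check her recovery of established targets.

**What should she consult first?**
Another high-quality ChIP dataset may reveal many overlooked sites, although a second blank cannot rule out binding.

**How should she draw the gene meanwhile?**
She should mark it "possibly direct" pending a test needing neither crosslinking nor antibodies, such as UV damage footprinting if the motif contains adjacent pyrimidines.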